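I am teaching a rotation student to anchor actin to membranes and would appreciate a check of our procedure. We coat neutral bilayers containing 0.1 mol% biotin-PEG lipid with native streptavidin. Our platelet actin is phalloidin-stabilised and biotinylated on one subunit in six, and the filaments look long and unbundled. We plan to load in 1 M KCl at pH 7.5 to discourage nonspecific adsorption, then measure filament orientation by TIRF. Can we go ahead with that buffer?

Yes, keep your buffer. High salt causes poor loading when the linker is avidin, whose positive charge normally brings negatively charged actin within reach of its biotin pockets. You are using native streptavidin, which is negative at pH 7.5. There is no such attraction to lose, and salt helps by screening the repulsion.

Saturate the bilayer with streptavidin and wash out the excess. Have the student pipette filaments through a cut tip to give 10–100 nM actin in the chamber, then leave them for about ten minutes. Repeat until coverage levels off, which generally takes two to five rounds. Flush with five to ten chamber volumes of the same 1 M buffer.

Before measuring orientations, make sure the filaments form still lines in TIRF, and look in widefield for loose ends waving overhead. Include the routine control with unbiotinylated filaments, which should leave the membrane nearly empty. If you image in a different buffer, verify that the layer survives the exchange.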